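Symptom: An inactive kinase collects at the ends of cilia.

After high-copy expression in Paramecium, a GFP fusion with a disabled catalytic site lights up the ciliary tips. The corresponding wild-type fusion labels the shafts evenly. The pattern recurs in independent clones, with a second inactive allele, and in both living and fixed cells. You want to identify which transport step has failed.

Possible cause: Transport may be normal. GFP self-association could retain the mutant at local concentrations that the active kinase never reaches, even at equal overall expression. All your checks share that tag. This cause is proposed, and its frequency is unknown.

Action: Put an unrelated monomeric tag on both kinases, leaving promoter, linker and fusion site unchanged. Compare all four constructs at similar expression. Pursue transport if the mutant is enriched under both tags. If enrichment disappears, record a likely tag artifact and verify with a small epitope tag, preferably at native levels.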